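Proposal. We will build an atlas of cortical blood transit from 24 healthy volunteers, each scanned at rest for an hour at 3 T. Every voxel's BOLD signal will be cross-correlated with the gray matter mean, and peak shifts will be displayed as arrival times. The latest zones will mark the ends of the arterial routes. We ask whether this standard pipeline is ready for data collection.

Review. The proposal treats the moment a place responds as the moment something reaches it. Where places differ in how fast they respond, even an input delivered everywhere at once draws a convincing route from quick to slow.

Here that input might be a blood pressure change. Watershed cortex tends to be late, plausibly because its small vessels are sparser, so the atlas could look anatomically right while substantially overstating transit times.

I would revise it first. Differences of around a second most likely arise chiefly from local hemodynamic response timing, though arrival probably covaries with it. A synchronous stimulus can generate a similar map. So can single networks, which means that global signal removal would probably leave the pattern behind.

Other groups' findings are mixed, so build in a check. With an hour of data, extract networks by spatial and then temporal independent component analysis, and map lags against each network's own time course. Add wide-field checkerboard runs too. Center these maps and correlate each with the global map over shared voxels. If they agree, present the atlas as most likely showing regional response timing.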